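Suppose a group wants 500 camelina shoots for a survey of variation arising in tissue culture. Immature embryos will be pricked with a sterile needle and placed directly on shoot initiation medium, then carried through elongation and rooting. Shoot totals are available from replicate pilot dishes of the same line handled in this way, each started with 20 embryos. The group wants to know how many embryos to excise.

Each dish total is the sum of 20 embryos' contributions, including zeros. Dividing by 20 and averaging over k dishes gives a mean yield m. Its standard error is s/√k, where s is the standard deviation of the dish yields.

The expected production from N embryos is N × m × r, where r represents any change in response between pilot and production. If production added Agrobacterium inoculation after pricking, r could not be assumed to be one or less. Early evidence in camelina embryos suggests it can exceed two, and a pricked, inoculated pilot without selection would be needed to find out.

These embryos go directly from the sterile needle to the medium in both pilot and production. No inoculation occurs and nothing else changes, so r = 1 and ordinary proportional scaling holds.

Setting N × m = 500 gives N = 500/m, rounded up. Excise that many, plus a routine reserve that reflects the spread among dishes. The existing pilot is the right basis for the plan.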